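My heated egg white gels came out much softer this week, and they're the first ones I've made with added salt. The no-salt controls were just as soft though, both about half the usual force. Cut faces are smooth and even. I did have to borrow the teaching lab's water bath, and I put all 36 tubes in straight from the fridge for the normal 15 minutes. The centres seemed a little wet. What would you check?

My best bet is that the gels were undercooked. The controls softened equally, which points away from the salt, and wet centres suggest that the cores never got hot enough for long enough. I would check these, in order:

1. The cold load probably pulled the bath temperature down. Thirty-six chilled tubes can overwhelm a small or unstirred bath. Bring them to room temperature, space them out in smaller batches, keep the lid on and start timing when the cores reach temperature.
2. The bath may run cooler than its display says. Check it with a trusted thermometer and adjust the setting. Ovalbumin, the main protein, denatures at around 80 °C, so a few degrees matter.
3. The water may have been too shallow. Keep it above the level of the egg white in every tube.

The quickest test is to heat three no-salt tubes in the borrowed bath, then a full load from the fridge, using water-filled tubes to make up the numbers. Put a thermocouple in the centre of a spare egg white tube in each run. If only the small batch firms up, the load was responsible. If both are soft, look at the actual water temperature and depth, and run a few tubes in your usual bath if you can.

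For the repeat, match the core temperature your usual method achieves. If you don't know it, 30 minutes in a 90 °C bath is a reasonable starting point for narrow tubes, although the forces may not match your older data. Put salted and control tubes in every load, cool them identically and test them at the same temperature.

If properly heated gels are still soft, check the egg white's batch, dilution and pH, then check the texture analyser with a known weight. I would remake this week's set before concluding anything about salt, since undercooking could have hidden its effect.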